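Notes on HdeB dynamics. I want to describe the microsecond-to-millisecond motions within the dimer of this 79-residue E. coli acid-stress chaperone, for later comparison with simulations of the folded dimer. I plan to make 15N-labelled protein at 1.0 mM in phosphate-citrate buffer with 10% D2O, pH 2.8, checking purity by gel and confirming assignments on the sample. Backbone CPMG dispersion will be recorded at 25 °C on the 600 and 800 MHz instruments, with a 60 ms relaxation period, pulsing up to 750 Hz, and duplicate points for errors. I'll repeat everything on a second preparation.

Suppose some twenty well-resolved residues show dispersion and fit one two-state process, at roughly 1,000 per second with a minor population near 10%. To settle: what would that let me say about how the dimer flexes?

Relaxation dispersion reports that nuclei exchange between environments, without showing whether both belong to a dimer. The simulations will contain an intact, folded dimer, whereas the sample sits at pH 2.8, in the range where HdeB dissociates into partly unfolded monomers. A concentration of 1.0 mM favours the dimer, but a few percent of monomer would be enough to matter. A 10% monomer fraction requires a dissociation constant of roughly 20 µM, which is quite plausible at this pH.

Dissociation coupled to unfolding would shift many amide resonances together, so twenty residues sharing one rate is just what it could produce. At a single concentration, that equilibrium fits the same two-state equations as an internal motion. The second field constrains the fit without identifying the process, and the second preparation reproduces the same monomer fraction. Assignments mainly describe the major state, and a gel establishes purity. Nor does the contribution cancel in the comparison, because simulations of the folded dimer have no corresponding dissociation.

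Concentration separates the two explanations. An internal motion should keep its population and rate on dilution. With dissociation, dilution to 0.25 mM at identical pH should raise the minor population from 10% to roughly 19% and lower the exchange rate. Fitted nitrogen shift differences that track those between the dimer and the acid-unfolded monomer would support that reading.

The result would therefore establish millisecond exchange at pH 2.8, but it could not be assigned to flexing within the dimer. The likeliest minor state is a partly unfolded monomer. Dispersion should be recorded across a concentration series and repeated near pH 4.5 or above, where the folded dimer predominates, with simulated protonation states matched to the sample. Only exchange shown to be independent of concentration should be compared with the simulations as internal motion.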